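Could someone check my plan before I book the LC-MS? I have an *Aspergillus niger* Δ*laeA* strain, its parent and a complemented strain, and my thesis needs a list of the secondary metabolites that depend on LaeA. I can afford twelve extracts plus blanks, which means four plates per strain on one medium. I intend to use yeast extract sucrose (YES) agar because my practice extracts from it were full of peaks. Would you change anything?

Use Czapek yeast autolysate (CYA) agar for all twelve plates. On YES, a strain without LaeA still produces asperrubrol, atromentin and JBIR86, although it cannot make them on CYA. You would score all three as independent, and your replicates would agree nicely with one another. Switching should cost you only a couple of compounds in overall coverage, while staying could hide something like half of the affected ones.

Grow the plates for a week at 25 °C in the dark. Take three plugs from each, extract with ethyl acetate, dichloromethane and methanol, evaporate, and redissolve in methanol. Look for gains as well as losses, because aspernigrin A appears on CYA when LaeA is gone. Accept hits that complementation reverses, and check pH, since the mutant's weaker acidification could shift metabolites indirectly.

In your thesis, write "requires LaeA on CYA," and call anything missing from both parent and mutant untested. This advice rests on a single laboratory lineage, so if more money turns up, add YES to see whether your strain shows the same bypass.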